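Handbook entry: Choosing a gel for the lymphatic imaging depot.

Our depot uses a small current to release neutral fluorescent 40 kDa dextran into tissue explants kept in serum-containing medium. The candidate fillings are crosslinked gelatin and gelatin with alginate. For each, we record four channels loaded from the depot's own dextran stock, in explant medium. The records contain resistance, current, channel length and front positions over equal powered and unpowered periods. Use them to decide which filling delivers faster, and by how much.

The usual approach ranks gels with a single tracer, which can mislead when that tracer stands in for cargo of another size. Larger molecules may slow down in plain gelatin but speed up in an anionic blend, shifting the ratio severalfold. Here the tracked dextran is the cargo itself, in its working medium, so one tracer is enough.

1. Calculate each field as E = IR/L, from current, resistance and channel length. The fillings can conduct differently, so equal currents need not give equal fields.
2. Subtract the unpowered front speed from the powered speed, because diffusion also advances the front.
3. Divide by E to obtain apparent mobility, which puts both fillings on the same footing.
4. Average the four channels per filling and divide one mean by the other. Choose the faster filling if the difference exceeds the experimental error.
5. Label the ratio with the dextran size and medium, since it applies to that combination.

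Reports of size effects are mixed. If the depot ever carries a different cargo, check by running a tracer of that size in both fillings.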